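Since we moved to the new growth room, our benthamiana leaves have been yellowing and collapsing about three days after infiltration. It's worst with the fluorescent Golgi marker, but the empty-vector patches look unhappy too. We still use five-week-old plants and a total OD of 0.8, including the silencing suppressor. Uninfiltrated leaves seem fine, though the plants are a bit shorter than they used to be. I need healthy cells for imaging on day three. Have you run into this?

This is a familiar pattern, and most likely the new room is stressing the plants enough that they no longer tolerate your usual Agrobacterium dose. Shorter plants suggest brighter or bluer light, and heat or dry air would add to the damage. Since the empty vector suffers too, the Golgi marker is probably just aggravating things.

Next time, drop the total OD to about 0.2 to 0.3, with the marker at 0.05 to 0.1 and the suppressor at 0.1. Wash fresh cultures and resuspend in 10 mM MES, pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Water the day before, gently infiltrate the youngest well-expanded leaves, and leave the plants in dim light overnight before moving them to a shaded shelf away from the vents.

Measure conditions at leaf height, since the room's display can mislead. Aim for 100 to 150 µmol photons per square metre per second, 22 to 24 °C and 60 to 70% humidity, and check that the day length matches the old room.

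To separate the causes in one round, infiltrate buffer alone, then empty vector and marker each at total ODs of 0.2 and 0.8, as separate patches. Keep three plants in the usual spot and three somewhere cooler and dimmer. Rescue by location implicates the room, while rescue by dilution gives you a working dose. Damage from buffer alone calls for fresh buffer and gentler pressure. If only the marker patches still fail, omit the suppressor, which bright Golgi markers rarely need. If all bacterial patches collapse everywhere, restreak from glycerol stocks, starting with the shared suppressor strain.

Have a look on day two as well, because Golgi markers are usually bright enough by then, and that is your easiest fallback. Choose moderately fluorescent cells away from the syringe mark. Moving Golgi stacks with little signal backed up in the ER are a good sign of a healthy cell.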